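A sliver of chromosome tip, invisible by banding, can survive in a wheat line catalogued as having lost that whole end. Mappers who find a marker in the line then conclude that it lies toward the centromere, when it really sits on the sliver.

Similarly, a mouse line built for targeting inhibitory neurons can have seizures after injection and electrode surgery, before any neurons are deliberately killed. The engineered insertion is possibly responsible, but the seizures get counted against neuron loss. Both stocks were adopted for one property and presumed normal in the rest.

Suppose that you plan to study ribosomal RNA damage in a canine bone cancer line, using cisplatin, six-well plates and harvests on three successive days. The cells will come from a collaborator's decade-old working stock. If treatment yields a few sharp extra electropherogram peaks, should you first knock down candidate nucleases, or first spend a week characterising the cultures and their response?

This line has also been chosen for one property and carries an unexamined history. Whatever it has gained along the way will be entered as a drug effect. In doxorubicin-treated human ovarian cancer cells, Mycoplasma can convert the normal diffuse degradation into discrete bands. Whether it does so with canine cells and cisplatin is only a suspicion, but knockdowns could waste months on a pattern that clean cells never show. Matched controls can expose the mouse problem, whereas untreated RNA can look intact despite infection. Characterise the cultures first, as follows.

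1. Before assigning sharp peaks a mechanism, test the cultures that gave them for Mycoplasma by PCR.
2. If they are positive, obtain clean cells, or cure and retest, and repeat the treatment.
3. Extract untreated controls alongside a dose and time series. Keep smeared traces, which may be the true response.
4. Begin knockdowns only if the sharp peaks survive in clean cells.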